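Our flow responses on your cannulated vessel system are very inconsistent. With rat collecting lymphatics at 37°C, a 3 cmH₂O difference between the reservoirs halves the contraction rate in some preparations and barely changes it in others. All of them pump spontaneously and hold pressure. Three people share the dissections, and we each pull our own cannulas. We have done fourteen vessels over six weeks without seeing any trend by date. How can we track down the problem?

I'd suspect the cannulas and segment length first. Resistance varies roughly with the inverse fourth power of the bore, so a tip 20% narrower can pass less than half the flow at the same gradient. Mismatched pairs also shift the pressure inside the vessel, which changes frequency by itself. In rat mesenteric lymphatics, two-valve segments usually slow at gradients like yours, while healthy ones with three or four valves often don't, probably because their extra resistance leaves too little shear to release much nitric oxide.

Sort your fourteen results by operator, cannula pair and valve count, and try two-valve segments throughout. Then measure each pipette's flow without a vessel, weighing the outflow over a timed period under a fixed head. Choose a pair matched within about 10%, with tips near 100 µm, and have everyone use it. Create the gradient by raising the inlet and lowering the outlet by 1.5 cmH₂O each, so that mean pressure stays constant.

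Next comes obstructed flow. Check each preparation for bubbles, twists and valves facing the wrong way, and confirm that fluid actually passes through.

If responses still vary with similar flow, suspect endothelial damage from stretching or air, which can leave pumping intact. Test about 1 µM acetylcholine at the end. A poor response despite normal relaxation to sodium nitroprusside points to the endothelium. Having all three people mount neighbouring segments from one rat will show whether handling is responsible.

If those checks pass, standardise the anatomical site and vessel size, and compare responses against estimated shear stress, since wider vessels experience much less shear at the same flow.

If you need long mesenteric segments, pilot a larger gradient or 1 mM luminal L-arginine, the nitric oxide precursor. Report supplemented responses as enhanced, and do any L-NAME tests in unsupplemented vessels, since arginine competes with it.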